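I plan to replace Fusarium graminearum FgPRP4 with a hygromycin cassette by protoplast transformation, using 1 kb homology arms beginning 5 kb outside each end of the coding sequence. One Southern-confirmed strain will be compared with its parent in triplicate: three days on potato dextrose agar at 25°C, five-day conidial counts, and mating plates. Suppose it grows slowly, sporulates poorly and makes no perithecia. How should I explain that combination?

I need to work out what actually differs between this strain and its parent. A double crossover replaces everything between the homology arms. If each arm begins 5 kb outside the coding sequence, I remove FgPRP4 plus about 10 kb of flanking DNA. Fusarium graminearum has roughly one gene every 3 kb, so I would expect to delete or truncate roughly three or four neighbours as well. The parent retains them all, so their effects don't cancel. A Southern blot would confirm the designed replacement, extra deletion included, and triplicates would simply measure it three times.

Could those neighbours matter enough? Prp4 is a spliceosomal kinase, and its loss could well impair growth, conidiation and sexual development together. But that combination is common to many sick Fusarium mutants, and poor growth can itself reduce spores and perithecia. Losing just one important neighbour could produce or worsen it, so the phenotype can't distinguish these explanations.

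Protoplast transformation can also introduce unrelated mutations, which one strain cannot exclude. That is an occasional accident, however, whereas the flanking deletion will be present in every correct transformant. Agreement among independent strains made with this construct would therefore be falsely reassuring.

I would describe the result as the phenotype of a deletion spanning FgPRP4 and about 10 kb around it, probably including several genes. Loss of FgPRP4 is a plausible major contributor, but I could not assign the defects to it or to faulty splicing. Before transforming, I would check the annotation and move the arms to immediately beside the coding sequence, sparing neighbouring genes and promoters, then examine several transformants and complement with FgPRP4 alone. If the large deletion already exists, adding back only FgPRP4 under its own promoter would show which defects are due to that gene.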